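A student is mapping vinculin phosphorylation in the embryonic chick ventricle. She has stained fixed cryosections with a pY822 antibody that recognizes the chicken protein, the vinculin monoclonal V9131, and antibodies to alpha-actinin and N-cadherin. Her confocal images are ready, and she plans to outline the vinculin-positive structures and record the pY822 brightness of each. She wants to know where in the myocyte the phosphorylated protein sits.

The telling detail is that V9131 will decide which pixels get measured.

**1. What could those outlines leave out?**

They could exclude most of the real signal. In fixed developing mouse heart, pY822 forms mainly cytoplasmic puncta that V9131 does not label, possibly because a conformational change hides its epitope. That explanation is unproven, and chick needs its own check.

**2. How should she locate the signal?**

She should outline whole myocytes with alpha-actinin and junctions with N-cadherin in single confocal planes. After subtracting background and setting thresholds from negative controls, she divides mean junctional pY822 intensity by mean cytoplasmic intensity. A value above one indicates junctional enrichment, and a value below one favors the cytoplasm.

**3. How can she tell whether puncta lacking V9131 are real?**

She should remove the phospho-epitope and see whether they vanish. Non-phosphorylatable Y822F tissue is the strongest control. Without it, phosphatase treatment and a second pY822 antibody offer weaker support. Poor overlap alone does not show that staining failed.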